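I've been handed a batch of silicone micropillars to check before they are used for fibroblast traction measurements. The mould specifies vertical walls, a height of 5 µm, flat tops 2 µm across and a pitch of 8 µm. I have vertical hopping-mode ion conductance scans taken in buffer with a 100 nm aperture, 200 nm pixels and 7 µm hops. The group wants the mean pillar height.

Could the pipette miss these? Steep features can vanish when their tips are too small to sense or sample, because walls parallel to the pipette barely reduce the current before it nears the floor. That calls for a tilted approach. These tops, however, span twenty apertures and ten pixels, and they face the pipette squarely, so the current will reach the setpoint above each one. The vertical scans will do. I'll level each image on the open floor, subtract the floor height from each plateau's centre, and average across pillars.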